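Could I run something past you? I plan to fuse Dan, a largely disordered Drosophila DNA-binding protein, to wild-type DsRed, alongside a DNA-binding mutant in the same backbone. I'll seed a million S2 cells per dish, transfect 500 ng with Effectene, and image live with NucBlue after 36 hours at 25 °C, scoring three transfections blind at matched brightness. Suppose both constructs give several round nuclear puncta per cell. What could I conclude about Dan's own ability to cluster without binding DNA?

Wild-type DsRed is an obligate tetramer, and it also tends to aggregate. So each fusion will be assembled into a unit carrying four copies of Dan. For a largely disordered protein, that matters a lot, because weak contacts that would never hold single molecules together can drive condensation once four chains are tethered. Strong expression would push it further.

Does the mutant comparison help? Both constructs carry the same tag, so both could form puncta for that reason. Matched brightness and blind scoring make the comparison fair, but leave that explanation intact. Even diffuse DsRed alone wouldn't settle it, since the tag could be amplifying weak Dan interactions.

You could say that the Dan–DsRed fusion forms puncta without normal DNA binding, assuming the mutation works. You couldn't yet say that Dan clusters by itself. I'd remake both with a monomeric tag such as mEGFP, express them near native levels, and check with a small epitope tag and immunostaining. If the mutant still forms puncta then, you'd have a good case.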